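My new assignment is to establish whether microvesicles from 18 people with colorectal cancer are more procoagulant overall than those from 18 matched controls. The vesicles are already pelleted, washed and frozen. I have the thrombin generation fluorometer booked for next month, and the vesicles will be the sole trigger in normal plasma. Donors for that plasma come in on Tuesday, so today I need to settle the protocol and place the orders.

Block the pool's tissue factor pathway inhibitor (TFPI) with antibodies, and draw Tuesday's blood into low-contact-activation tubes. I am omitting corn trypsin inhibitor and phospholipid, but that alone would leave many control curves damped by TFPI, erratic and incomplete, with overstated peaks and no usable area.

I will order inhibitory anti-human TFPI antibodies and Sarstedt Monovette 0.106 M citrate tubes, which should keep the blank quiet. After discarding first tubes, I will spin at 2,000 g for 15 minutes at room temperature, pool, respin and freeze at −80°C.

On assay days, the plasma gets antibody for 15 minutes at 37°C, with 100 µg/mL as my first titration point. Each sample well takes 70 µL of it, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Calibrators get the same plasma. I will warm for 10 minutes, add calcium and fluorogenic substrate, and read for 90 minutes.

This approach has had little validation, so my pilot plate must show flat treated blanks and complete control curves before I compare the groups by peak.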